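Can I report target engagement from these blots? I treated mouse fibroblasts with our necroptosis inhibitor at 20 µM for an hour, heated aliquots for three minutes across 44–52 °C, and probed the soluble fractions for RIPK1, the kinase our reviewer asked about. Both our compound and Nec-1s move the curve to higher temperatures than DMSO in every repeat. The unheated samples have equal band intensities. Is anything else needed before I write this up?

A cellular thermal shift assay can answer a binding question only when binding visibly changes how that protein melts in cells. This becomes a problem with endogenous RIPK3, whose standard inhibitor GSK′872 binds the purified kinase but leaves the cellular curve overlapping with vehicle. Questions about RIPK3 therefore need recombinant protein assays.

You are asking about RIPK1, however. Nec-1s is the appropriate reference in mouse cells, and it responded in your hands. The usual reading holds, and you can write this up with the data you have.

Normalize each band to its matching unheated sample, plot the soluble fraction against temperature, and fit a sigmoid for each treatment in each repeat. Subtract the DMSO midpoint from the compound midpoint, then report the mean difference and its spread, with Nec-1s alongside. Show the unheated lanes too, since they establish that treatment did not simply change RIPK1 abundance.

State that the compound stabilizes RIPK1 in intact mouse fibroblasts at 20 µM, supporting cellular engagement at that concentration. That answers your reviewer.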